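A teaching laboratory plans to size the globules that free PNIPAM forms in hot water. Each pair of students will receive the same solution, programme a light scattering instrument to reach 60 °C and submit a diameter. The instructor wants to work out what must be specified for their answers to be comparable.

A quick comparison would mistake different heating histories for measurement error. The instrument sizes globules formed while crossing roughly 32 °C, and slower crossings leave larger ones. Concentration matters too, so diameter is d(temperature, rate, concentration).

Since rate equals temperature rise divided by ramp time plus hold time, pauses around the transition lower it and increase d. Matching final temperatures is therefore insufficient.

It follows that everyone should measure at 25 °C, jump directly to 60 °C at one shared concentration and rate, remeasure, and report that rate. Assign a separate stepped run for locating the transition.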